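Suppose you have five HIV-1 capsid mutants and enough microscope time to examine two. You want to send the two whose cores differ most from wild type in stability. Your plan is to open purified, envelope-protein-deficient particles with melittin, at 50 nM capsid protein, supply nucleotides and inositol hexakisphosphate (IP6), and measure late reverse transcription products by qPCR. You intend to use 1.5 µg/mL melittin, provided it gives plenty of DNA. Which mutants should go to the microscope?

Before ranking anything, run wild type with and without 40 µM IP6. Below roughly 2.5 µg/mL melittin, late DNA can appear without added IP6, so a generous yield can conceal a poor stability assay. If omission barely matters, try 10 µg/mL first. Your report could safely say, "Synthesis at this dose needed little added IP6." Writing "these cores are unusually stable" would go too far, as would blaming leftover membrane, which is only a candidate explanation. Choose your two mutants at a dose where wild type makes abundant DNA and clearly needs IP6.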